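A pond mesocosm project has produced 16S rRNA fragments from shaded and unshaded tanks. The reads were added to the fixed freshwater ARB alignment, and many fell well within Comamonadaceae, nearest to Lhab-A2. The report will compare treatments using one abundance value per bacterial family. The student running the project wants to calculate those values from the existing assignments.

Sequence differences accumulate as lineages diverge. Neighbouring genera have few, so slight alignment errors can swap their members, and naming them calls for realigning the references. Families generally differ at many more positions, and this report counts families. Whether a Lhab-A2 read comes from *Limnohabitans* or a *Polaromonas* relative, it adds one to Comamonadaceae, leaving the sum unchanged. The existing assignments therefore serve. For each tank, divide the reads in each family by the total bacterial reads, and compare those fractions between treatments.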